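**When an inactive control purifies poorly**

Biological functions share hardware, so an edit aimed at one often hits a second.

Pharmacologists use the R509H mutation of the kinase BRAF to ask whether a drug response needs two kinase molecules to pair. It also weakens the binding of some drugs, probably because the pairing surface and drug pocket are coupled. A lost response may just mean less drug bound.

Bacterial geneticists sometimes cannot delete a dispensable gene that is transcribed ahead of essential ones, even with the reading frame preserved. The deletion possibly lowers those neighbours' expression. In both fields, the intended target looks more necessary than it is.

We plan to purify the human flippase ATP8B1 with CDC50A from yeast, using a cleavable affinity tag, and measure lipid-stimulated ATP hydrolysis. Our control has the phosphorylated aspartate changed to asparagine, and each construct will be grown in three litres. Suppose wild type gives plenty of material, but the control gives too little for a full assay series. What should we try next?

Here too an edit has one assigned job and may be doing another. Phosphorylation is the target, like BRAF pairing or the deleted gene, and production of the complex is the possible casualty, like drug binding or the neighbours. A scarce control would also lack contaminants that accompany the pump, so we might credit their activity to ATP8B1.

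In yeast Drs2p–Cdc50p, the aspartate mutant D560N expresses both subunits very poorly, for unproven reasons, whereas the dephosphorylation mutant E342Q gives wild-type yields. Test whether ATP8B1 follows suit:

1. Blot equal amounts of membrane protein for both subunits. If both are already scarce, altering the purification won't help.
2. Make the glutamate-to-glutamine equivalent of E342Q.
3. From pilot purifications, calculate r, each mutant's yield per litre divided by wild type's. You will need 3/r litres.
4. Avoid simply concentrating the scarce eluate, which could raise its background by roughly 1/r.
5. Adopt the glutamine mutant if it shows normal amounts of both subunits, similar background and no lipid stimulation.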